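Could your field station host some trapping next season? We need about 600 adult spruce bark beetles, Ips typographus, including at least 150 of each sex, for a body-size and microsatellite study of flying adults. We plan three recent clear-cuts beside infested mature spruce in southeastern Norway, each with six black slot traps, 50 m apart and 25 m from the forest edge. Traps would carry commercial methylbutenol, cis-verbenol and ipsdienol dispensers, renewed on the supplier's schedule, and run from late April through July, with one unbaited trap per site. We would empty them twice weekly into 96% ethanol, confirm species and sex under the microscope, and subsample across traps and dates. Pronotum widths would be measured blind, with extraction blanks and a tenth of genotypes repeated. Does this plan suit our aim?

A baited trap catches beetles that are both flying and responding to pheromone, so I considered how that could distort your sample. Catches of Ips typographus usually lean towards females, partly because males tend to avoid strong pheromone sources. However, you need only a quarter of your 600 to be male, and eighteen baited traps beside infested spruce should, as a rough estimate, catch many thousands over the season. Even a strongly skewed catch should meet both quotas.

Attraction might also vary with body size or condition, so the measurements will strictly describe flying adults that respond to the lure. That is a reasonable match to your aim, since you are not trying to describe every beetle developing under the bark. The unbaited traps will indicate background interception, although they will probably catch too few for a size comparison. Trapping from late April through July should cover the main flight in southeastern Norway, and subsampling across dates and traps reduces the chance that one emergence pulse or a few families dominate.

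Other species could enter the sample, particularly Ips duplicatus, which responds to ipsdienol and is smaller. Unrecognised specimens would distort widths and could produce apparent null alleles, but your microscope check deals with that. Predatory beetles may damage some of the catch, though frequent emptying and the large surplus should leave plenty of intact specimens.

DNA could deteriorate in beetles that die between visits, but three or four days followed by 96% ethanol is normally adequate for short microsatellite fragments. Blanks and repeated genotypes should reveal reagent contamination or appreciable allele dropout. The pronotum is rigid, so preservation should barely affect its width.

I'm fairly confident that the plan suits your aim, and I would go ahead as written. The risks of too few males, mistaken identity and poor DNA all look small under this design. Hosting would still need confirming against the station's calendar, but I see no scientific reason to alter the trapping.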